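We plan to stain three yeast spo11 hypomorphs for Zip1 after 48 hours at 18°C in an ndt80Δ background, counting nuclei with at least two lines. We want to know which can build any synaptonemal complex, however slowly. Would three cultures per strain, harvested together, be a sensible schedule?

People usually worry about mistaking a polycomplex for synapsis, but your two-line rule covers that. A lone late harvest also raises a question, because it allows laggards to catch up, which misleads anyone measuring how far behind they were. With spo11 alleles, prolonged arrest can turn rare partial synapsis into some complex in most nuclei, probably through further breaks, while doing little for other mutants. That spoils rankings.

You, though, are asking whether synapsis is possible at any pace. A complex completed late answers that as well as one completed promptly, so catching up cannot give you a false yes.

Go ahead with the arrest and the single harvest. Score at least 100 nuclei from each of the three cultures, and report which alleles synapse within the time allowed.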